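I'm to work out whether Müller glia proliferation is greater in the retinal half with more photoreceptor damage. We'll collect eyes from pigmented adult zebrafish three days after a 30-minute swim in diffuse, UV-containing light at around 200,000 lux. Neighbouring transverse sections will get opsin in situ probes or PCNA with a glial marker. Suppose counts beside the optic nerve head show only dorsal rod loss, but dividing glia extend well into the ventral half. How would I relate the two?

I should divide every section at the midpoint of its retinal arc and place both damage and proliferation relative to that point. The nerve is in the ventral half, so "dorsal to the nerve" includes some ventral retina.

With this exposure, windows next to the nerve show rod loss only on the dorsal side. From the midpoint, though, the rod lesion's ventral reach is about triple its dorsal reach. It remains a central band, with the far ventral retina spared. Most of it likely lies between the landmarks, although window placement and the difference between counts and extent may contribute too. If I trusted the windows, I could claim that glia were dividing in a half without rod damage when that half holds most of the rod lesion.

So I'll begin by tracing each section from margin to margin and marking half the length. Then I'll find the lesion borders for each subtype. One pooled outline won't do, since the broad UV cone lesion is mainly dorsal and differs from the rod pattern. Rod loss fades gradually, so I'll hold to one criterion, a drop of 50% or more in rhodopsin in situ signal.

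For each side, I'll divide the lesion's length by the half-arc length and multiply by 100. That tells me how much of the arc is affected. It doesn't tell me what fraction of the rods died.

On sections containing the nerve, I can also split the same rod borders once at the nerve and once at the midpoint. If the worse side flips, I'll know the divider alone changes the answer in our material.

Finally, I'll find the midpoint on the neighbouring PCNA sections, assign dividing glia to those same halves, and compare them with each subtype's lesion in turn.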